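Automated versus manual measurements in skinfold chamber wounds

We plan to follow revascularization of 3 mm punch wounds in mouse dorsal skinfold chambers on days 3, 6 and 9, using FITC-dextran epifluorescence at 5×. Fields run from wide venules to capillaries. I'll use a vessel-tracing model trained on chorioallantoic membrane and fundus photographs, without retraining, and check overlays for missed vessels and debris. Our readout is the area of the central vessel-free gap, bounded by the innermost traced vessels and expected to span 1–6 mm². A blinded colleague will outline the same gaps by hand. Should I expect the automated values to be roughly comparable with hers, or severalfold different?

Your model is leaving its training domain, so start with how the images differ. Fundus and membrane photographs generally show dark vessels on a lighter ground, whereas yours are bright on dark. If the software is sensitive to polarity, it will fail conspicuously, tracing the spaces between vessels or almost nothing. Your first overlay would expose that, so it is unlikely to become a hidden bias.

Missed capillaries and misjudged venule widths could wreck a length or density measurement, but your readout only needs the position of the inner front. Gaps of 1 to 6 mm² have equivalent radii of about 0.56 to 1.38 mm. Missing the innermost 50 µm all the way round would inflate them by roughly 19% and 7%, respectively. Tripling even the smallest would require overlooking a continuous vascular band about 400 µm deep, which would be hard to miss on inspection.

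Then there is where the dextran goes. New sprouts leak, producing haze at the wound edge, while blind tips without flow may barely fill. Both you and your colleague are working from the same fluorescence, though, so unfilled vessels are absent for both methods. She may pick out faint loops through the haze better than the model, which would shift the boundary modestly and make the automated gaps somewhat larger.

Errors in the opposite direction would come from pooled dye or bright debris being traced inside the gap. A false segment near the centre could pull the outline inward substantially, but that is exactly what your debris check covers, and your gaps are large enough for stray marks to stand out.

I would expect roughly comparable values, usually within a few tens of percent, with the largest relative disagreement in the small day 9 gaps. I'm fairly confident of that, because a severalfold error needs a grossly misplaced boundary. Go ahead with the overlays and blinded outlines as planned; I see no reason to retrain for this readout.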